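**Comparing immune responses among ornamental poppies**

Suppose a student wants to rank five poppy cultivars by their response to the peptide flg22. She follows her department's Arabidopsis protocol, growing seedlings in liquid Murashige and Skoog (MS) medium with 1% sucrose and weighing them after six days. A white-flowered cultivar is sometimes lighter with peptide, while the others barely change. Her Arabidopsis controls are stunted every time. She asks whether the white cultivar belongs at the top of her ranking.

The weight that a seedling forgoes in response to flg22 depends on its medium as well as its genotype. In poppy, 1% sucrose can hide the inhibition or make it erratic, so similarly responsive cultivars appear different. Arabidopsis is inhibited even with sugar present and therefore confirms only that the peptide works. The student should repeat the comparison without sucrose before ranking anything.

She begins with a pilot crossing 0% and 1% sucrose with mock and flg22, holding MS strength and medium replacement constant. This confirms which medium gives healthy controls and reproducible inhibition. The check matters because the evidence in poppy is narrow and does not fully separate sugar from medium replacement. The sucrose-free assay runs as follows.

1. Germinate seeds for two to five days on solid MS, which may contain 1% sucrose.
2. Move seedlings into 24-well plates containing 500 µL per well of liquid MS with vitamins and **no sucrose**, at pH 5.7.
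3. Add flg22 to 5 µM, or water for the mock.
4. Grow for five to seven days at 23–25 °C under 16-hour days, without replacing the medium.
5. Weigh at least eight seedlings per treatment, and repeat the experiment independently.
6. Within each cultivar, medium, and experiment, calculate percent inhibition as 100 × (1 − mean treated weight / mean mock weight).

A responsive poppy should show roughly 25% inhibition, less than is usual for Arabidopsis. Cultivar differences that vanish without sucrose should be reported as medium-dependent.

A cultivar that remains unaffected needs a reactive oxygen assay before it is called insensitive. Use luminol on leaf discs or Amplex Red on roots, because luminol on whole seedlings can miss the burst. Callose is a poor substitute in poppy, where flg22 may add nothing detectable to the background.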